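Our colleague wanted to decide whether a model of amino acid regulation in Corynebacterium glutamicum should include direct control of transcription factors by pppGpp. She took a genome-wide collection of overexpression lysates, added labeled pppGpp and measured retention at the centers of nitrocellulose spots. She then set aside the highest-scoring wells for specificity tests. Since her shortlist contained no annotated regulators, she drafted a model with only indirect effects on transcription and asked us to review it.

The shortlist does not yet justify leaving regulators out. Each lysate contains host proteins that bind both GTP and pppGpp, and clones overproducing such proteins can broaden the distribution against which every well is judged. A selective regulator with a modest signal could miss the threshold. Her follow-up would never touch it.

Our main request is that she move GTP competition into the primary screen and apply it to every well, including the negatives.

She should begin with empty vector, a known selective binder and a GTPase, each with and without 100 µM unlabeled GTP. Background and GTPase signals should fall while the selective control remains well separated. If they do not, she should titrate the competitor.

Next she should complete both conditions across the collection, ahead of any replicates. Each reaction takes 10 µL lysate and 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with GTP included or omitted. It stands for 10 minutes at room temperature before about 2 µL is spotted.

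Fraction bound is (inner signal − inner area × outer-ring signal per area)/total signal. To obtain Z, she should subtract the plate mean and divide by the plate standard deviation, keeping conditions separate and omitting added controls.

A score above 2.5 in either condition earns follow-up. Demanding both would lose newly uncovered selective candidates as well as real targets that GTP displaces. She should compare raw fractions to see whether a higher Z merely reflects a tighter plate, then run binding curves and competition on purified candidates.

The model should wait for those measurements. How often this design uncovers extra targets is unknown, so she should note which confirmed proteins needed GTP to be seen. Finding no regulator would still not prove that none binds, and one that resists 100 µM GTP might be displaced at the millimolar levels inside cells.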